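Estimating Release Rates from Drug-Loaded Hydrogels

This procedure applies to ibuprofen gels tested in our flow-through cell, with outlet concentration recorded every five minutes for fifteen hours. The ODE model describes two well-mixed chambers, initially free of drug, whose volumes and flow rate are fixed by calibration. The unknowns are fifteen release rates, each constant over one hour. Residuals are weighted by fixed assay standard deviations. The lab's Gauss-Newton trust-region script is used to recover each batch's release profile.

1. Confirm that only release rates are free. Predicted concentrations are linear in these inputs, so the least-squares objective is quadratic and the Gauss-Newton matrix is its true Hessian.
2. Leave the subproblem solver set to exact. Limiting steps to the gradient–Newton plane tends to pay off in poorly identifiable nonlinear fits, where exact steps are thought to be misled by an inaccurate Hessian. This fit has no such inaccuracy to guard against.
3. Bound each rate between zero and the total loading divided by one hour, because a gel cannot release more than it holds.
4. Run to convergence, then repeat from another guess. Every local minimum is global here, so differing objective values point to a tolerance or coding problem.
5. Plot the residuals and compare cumulative release with loading, since either can expose a faulty calibration.
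6. Revisit the solver if you begin fitting many swelling or binding constants, which make the model nonlinear. Support for the planar step is uneven, so compare both solvers' successes per gradient evaluation from common starting points.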